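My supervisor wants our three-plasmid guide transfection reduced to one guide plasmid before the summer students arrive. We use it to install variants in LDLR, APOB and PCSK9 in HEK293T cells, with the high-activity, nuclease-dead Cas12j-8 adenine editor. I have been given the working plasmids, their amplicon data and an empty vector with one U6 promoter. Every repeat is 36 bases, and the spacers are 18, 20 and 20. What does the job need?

The main decision is whether anything must go between the guides. Purified Cas12j loses array processing when RuvC is dead, which argues for tRNAs or ribozymes. Inside HEK293T cells, though, this editor gets roughly single-guide performance with repeats as the only separators, and apparently needs no HDV tail. Nobody knows how, and few guide sets have been tried, so I will build the simplest version and verify it.

Each existing spacer gets a repeat in front, and the terminator follows the third. I count 108 repeat bases, 58 spacer bases and about seven for transcription start and stop, making 173 plus cloning ends.

Our current mixture is the key benchmark, because it also makes three guides share the editor. I will run it beside the array and the singles in replicate, with editor and total guide DNA unchanged, then divide array editing by control editing base by base.

Matching the mixture within replicate spread means the students get this plasmid. A shared deficit against singles points toward dosage or competition. For an array-only deficit, my guesses are shuffled spacers, a final repeat or a 3′ ribozyme, with internal processing elements last.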